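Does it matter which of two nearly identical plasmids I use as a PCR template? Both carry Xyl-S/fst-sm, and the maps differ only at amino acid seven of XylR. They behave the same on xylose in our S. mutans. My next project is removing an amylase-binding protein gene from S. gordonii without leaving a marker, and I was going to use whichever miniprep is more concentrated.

Yes, that residue can be worth a factor of a thousand. Threonine there (A7T) gives useful selection in S. gordonii, whereas serine (A7S) leaves virtually none. Your S. mutans plates cannot reveal this.

Verify both plasmids by sequencing and favor A7T. Since that advice rests on one strain, put both into your target gene and count dilutions of several clones on plain and 1% xylose agar. You want healthy growth on plain agar and a thousandfold fewer colonies on xylose. Be prepared for neither to work, and then try a second locus.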